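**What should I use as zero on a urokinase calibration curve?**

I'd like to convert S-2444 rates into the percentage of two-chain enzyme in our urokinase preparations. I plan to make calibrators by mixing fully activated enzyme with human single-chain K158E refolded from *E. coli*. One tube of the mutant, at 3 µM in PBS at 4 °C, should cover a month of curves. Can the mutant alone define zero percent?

It can give you a low reference point, but you cannot assume that it is a true zero. Any active enzyme in that tube would be subtracted as though it were precursor activity, making your preparations look cleaner than they are.

Under your storage conditions, wild-type activity grows about tenfold in a month. K158E's measured activity grows far less, but resisting plasmin does not keep it constant.

Add benzamidine to 10 mM for storage. Before each curve, exchange a portion into inhibitor-free buffer by size exclusion, or carryover will pull your calibrators down. Read it promptly, using 100 nM protein and 50 µM substrate at 37 °C and pH 7.4.

How well this protects a stock isn't established, so compare equal concentrations of the same batch when new and at month's end. Use several independent, inhibitor-free runs, subtract blanks, and normalise to your two-chain standard. A gain outside the run-to-run spread means that storage is lifting your baseline.

Take the mutant's signal as the highest possible value of its intrinsic activity, and quote your percentages as two-chain content above that reference.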